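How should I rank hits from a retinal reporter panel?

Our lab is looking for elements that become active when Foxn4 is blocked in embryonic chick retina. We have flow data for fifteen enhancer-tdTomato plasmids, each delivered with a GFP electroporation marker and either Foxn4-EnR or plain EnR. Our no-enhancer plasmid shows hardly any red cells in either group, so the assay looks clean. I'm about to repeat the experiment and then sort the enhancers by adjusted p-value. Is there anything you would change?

Best answer: I would add a sixteenth enhancer, taken from a retinal cell type unrelated to the response you're studying. Choose carefully, because Foxn4 influences several fates, and it must not specifically control this enhancer or its cells. Put it in your tdTomato backbone, confirm that you can count its signal, and pair it with each effector.

The reason is that a dominant-negative repressor fusion may double or even quadruple the positive fraction for irrelevant enhancers. Plain EnR doesn't reproduce that effect, and p-value adjustment doesn't remove it. Your blank plasmid shows low leakiness, but it has too little activity to reveal such a boost reliably.

Work out F = mean percent red among green cells with Foxn4-EnR / mean with EnR. Rank by S = F(candidate) / F(unrelated enhancer), watching for unstable ratios from tiny baselines. Accept only significant increases with S clearly over 1 in two independent runs that both contain the new enhancer.

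The background is poorly characterized across fusions, so yours could differ. Additional unrelated enhancers will show how consistent it is.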